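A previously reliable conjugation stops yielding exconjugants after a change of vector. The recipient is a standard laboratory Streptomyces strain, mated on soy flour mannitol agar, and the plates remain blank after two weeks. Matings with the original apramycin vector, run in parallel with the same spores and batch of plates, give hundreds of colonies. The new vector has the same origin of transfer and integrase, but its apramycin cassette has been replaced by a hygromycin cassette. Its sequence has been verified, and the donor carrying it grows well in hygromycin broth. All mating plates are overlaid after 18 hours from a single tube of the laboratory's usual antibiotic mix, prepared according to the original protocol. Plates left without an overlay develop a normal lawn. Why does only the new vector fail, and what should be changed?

Your usual overlay mix almost certainly still contains apramycin. It was made to the original protocol, so it selects for the old vector and kills the new exconjugants, which now carry only hygromycin resistance. Check the recipe, then repeat with these changes:

- Make a fresh overlay without apramycin. For a 25 ml plate, use 1 ml of water containing 0.5 mg nalidixic acid and 1.25 mg hygromycin B, giving final concentrations of 20 and 50 µg/ml. Apply it at 18 hours as before.
- Split the new mating between the old and new overlays. Colonies appearing only under the new one, usually within three to five days at 30 °C, confirm the diagnosis.
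- Include a recipient-only plate with the new overlay. If it shows background growth, raise hygromycin to 100 µg/ml, and avoid extra sodium chloride in your selective media because salt weakens the drug.

Restreak a few colonies on hygromycin and nalidixic acid, then confirm integration by PCR. The blank plates are not worth trying to rescue, but there is no reason to rebuild the vector. Label each overlay tube with its actual antibiotics so the next person changing markers is not caught out.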